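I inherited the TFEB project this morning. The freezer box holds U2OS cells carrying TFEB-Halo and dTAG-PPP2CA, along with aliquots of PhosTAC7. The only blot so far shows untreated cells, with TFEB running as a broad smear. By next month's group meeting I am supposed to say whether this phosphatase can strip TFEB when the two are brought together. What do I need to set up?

One titration could mislead me, because this chloroalkane bridge can deplete TFEB-Halo without shifting it. I'll dose matched lines carrying active PPP2CA, inactive H118Q, or dTAG alone, scoring the whole smear over loading control separately from phospho-signal over total TFEB. Only a shift or ratio drop needing both compound and active enzyme counts. If all three merely fade, I shouldn't blame PPP2CA, which can dephosphorylate TFEB quickly through bromoTAG and dTAG. I'll start that cloning now and try their non-covalent bridge, BDPIC, at 100 nM for two hours.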